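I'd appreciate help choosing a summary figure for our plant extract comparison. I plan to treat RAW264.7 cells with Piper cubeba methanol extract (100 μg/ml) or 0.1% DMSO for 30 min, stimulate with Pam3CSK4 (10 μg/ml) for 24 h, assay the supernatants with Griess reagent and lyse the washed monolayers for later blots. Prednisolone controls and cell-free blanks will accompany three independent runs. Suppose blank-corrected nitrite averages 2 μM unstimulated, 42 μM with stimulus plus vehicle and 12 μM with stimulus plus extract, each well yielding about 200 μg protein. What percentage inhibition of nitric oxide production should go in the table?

Griess chemistry was developed for water samples, so we are relying on a clear liquid with little competing colour and nothing that consumes nitrite or disrupts dye formation. Does our supernatant qualify? The extract could add absorbance near 540 nm, but matched cell-free blanks subtract that.

Plant reductants could also scavenge nitric oxide or weaken colour development, which blanks wouldn't reveal. To explain our result, they would have to hide 30 μM nitrite. With only 100 μg/ml of crude extract, a fraction of it reactive, spending a day in neutral medium, a small contribution is much likelier. A nitrite spike would check recovery if we wanted that assurance.

Could we simply have fewer cells? We would need to lose roughly three quarters of them, yet the washed monolayers all yield about 200 μg protein, so cell loss doesn't explain the drop.

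We therefore subtract the unstimulated baseline, giving 40 μM induced nitrite with vehicle and 10 μM with extract. Inhibition is 100 × (1 − 10/40), so we enter 75%, labelled as inhibition of Pam3CSK4-induced nitric oxide production, measured as nitrite.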